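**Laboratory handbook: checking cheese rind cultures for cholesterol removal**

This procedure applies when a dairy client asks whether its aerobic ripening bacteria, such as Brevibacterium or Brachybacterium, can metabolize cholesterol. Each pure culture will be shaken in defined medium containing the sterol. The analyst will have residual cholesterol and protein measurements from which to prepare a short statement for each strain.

Try cholesterol alone, with methyl-β-cyclodextrin and with tyloxapol before issuing a negative statement. Carrier dependence occurs in some aerobic actinobacteria, so check for it in rind cultures without assuming that they share it.

1. **Prepare duplicates with 0.5–1 mM cholesterol and no carrier, 1% cyclodextrin or 0.2% tyloxapol.** A carrier that works for one strain can fail for another, and the cause is still open.
2. **Check growth on a customary substrate with each carrier.** The doses are only starting points and should come down if they inhibit.
3. **Match each medium with uninoculated and sterol-free controls.** These reveal nonbiological losses and any growth on the carrier.
4. **Extract the complete culture.** Otherwise, settled or cell-bound cholesterol can appear to have been consumed.
5. **Repeat negatives in all three media with an extra organic substrate.** A carrier alone is sometimes insufficient.
6. **Word the statement to fit the evidence.** Any reproducible removal beyond controls supports metabolism. Growth also requires removal and surplus protein without the extra substrate. If nothing works, state "not detected" and attach the conditions.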